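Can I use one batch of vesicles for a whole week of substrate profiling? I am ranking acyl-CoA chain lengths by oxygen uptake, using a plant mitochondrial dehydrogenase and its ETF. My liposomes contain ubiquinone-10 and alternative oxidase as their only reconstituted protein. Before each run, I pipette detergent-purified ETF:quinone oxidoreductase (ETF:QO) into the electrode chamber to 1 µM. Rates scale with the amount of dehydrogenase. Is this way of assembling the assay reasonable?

**Best answer:** Yes, keep adding ETF:QO directly. That practice becomes a problem when vesicles must hold a proton gradient to make ATP. There, about 0.5 µM or more can impair synthesis, probably through proton leak, so the enzyme belongs in the reconstitution before detergent removal. Your alternative oxidase pumps no protons, and your oxygen readout needs only electron transfer, which ETF:QO supports after binding spontaneously to finished membranes. Subtract the substrate-free rate, repeat a reference substrate daily to track the batch's activity, and rank your chain lengths as planned.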